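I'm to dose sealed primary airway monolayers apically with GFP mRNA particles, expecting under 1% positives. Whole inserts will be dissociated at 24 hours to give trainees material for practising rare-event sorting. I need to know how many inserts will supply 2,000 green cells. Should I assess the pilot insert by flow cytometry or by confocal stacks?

Dissociation pools a structure with whatever is resting on it, and hangers-on then get counted as members. Primary monolayers can carry unpolarized cells on top, even when they block dextran. With positives this rare, those cells could supply most of my green events, and flow would exaggerate delivery to the polarized sheet.

For that to mislead me, though, I'd have to be claiming something about the sheet. The trainees only need green cells in a tube. One that sat on top serves them as well as one that sat within, and both will be in their suspension. The pooled count is the very quantity I want.

I'll use flow, then. I'll dissociate the pilot exactly as for the class, count the live, single GFP-positive cells recovered, divide 2,000 by that yield and round up.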